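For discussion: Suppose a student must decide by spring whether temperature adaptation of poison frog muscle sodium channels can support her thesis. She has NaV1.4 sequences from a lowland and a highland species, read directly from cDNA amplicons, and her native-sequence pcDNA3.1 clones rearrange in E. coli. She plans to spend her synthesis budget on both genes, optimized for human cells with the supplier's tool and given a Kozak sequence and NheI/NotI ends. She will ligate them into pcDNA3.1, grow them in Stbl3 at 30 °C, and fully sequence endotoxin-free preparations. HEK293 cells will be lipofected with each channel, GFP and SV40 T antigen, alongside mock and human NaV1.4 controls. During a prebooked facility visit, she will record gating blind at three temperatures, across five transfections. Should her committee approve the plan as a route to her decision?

Everything in this schedule depends on obtaining two intact expression plasmids before the facility visit. The starting sequences are reasonably secure, since reading cDNA amplicons directly avoids mutations selected during cloning. The recording design is also sensible. HEK293 cells commonly support NaV1.4 currents without added beta subunits, mock cells reveal endogenous currents, and the human channel checks transfection and recording. Two species cannot establish adaptation by themselves, but a difference in temperature dependence would be enough to justify a broader thesis.

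The harder question is whether synthesis will cure the rearrangements. Sodium channel coding sequences are often unstable in E. coli because cryptic bacterial promoters and translation starts produce toxic membrane protein fragments, so damaged plasmids outgrow intact ones. Optimization for human cells changes the DNA extensively and might remove those elements, but it is not designed to do so. It can retain them or create new ones, while the encoded hydrophobic segments remain the same.

Stbl3 at 30 °C reduces recombination and eases the burden, but it does not remove selection against a toxic insert, and pcDNA3.1 is the same high-copy vector in which the native clones failed. Full sequencing would prevent her from recording a corrupted channel, yet it would only diagnose the failure. By then the synthesis budget would be spent and the visit approaching. Since both genes are similar and would pass through the same design tool, they could easily fail together, leaving her with no evidence about the biology.

The risk of unstable clones is real enough to threaten the spring decision, although it is far from certain, so the committee should approve with two conditions. First, she should order the genes as sequence-verified, transfection-scale plasmids in the final expression vector, with payment dependent on delivery and with redesign or a low-copy backbone allowed if they prove unstable. Second, she should confirm that both preparations yield sodium currents in a small pilot while the facility booking can still be moved.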